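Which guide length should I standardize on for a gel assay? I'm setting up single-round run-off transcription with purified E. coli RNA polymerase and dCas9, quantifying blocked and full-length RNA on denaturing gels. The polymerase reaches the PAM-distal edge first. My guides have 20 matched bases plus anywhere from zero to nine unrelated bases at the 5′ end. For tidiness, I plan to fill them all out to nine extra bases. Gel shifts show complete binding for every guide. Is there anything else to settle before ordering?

Standardize on no extra bases. Your gel reports the same collision that a single-molecule instrument would: polymerase closes the DNA bubble from the PAM-distal edge and pushes the guide off, 5′ end first. Unpaired RNA at that end makes passage easier, probably because it helps the hybrid begin to separate. Filling out the guides would therefore tend to give more full-length RNA. A gel shift cannot reveal this, since it reports binding before polymerase arrives.

Equal tail lengths would not guarantee equal penalties either. The effect has little direct evidence behind it, and its dependence on length and folding is unknown. To check yours, run one spacer with and without the tail in adjacent lanes, using identical chase times and GreB levels. Compare full-length RNA as a fraction of full-length plus blocked RNA, accounting for labeling and any unbound template.

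If you want less run-off, add six or seven 5′ bases as an inverted repeat that pairs with the displaced DNA strand. That ties the bubble together. Test it beside both plain and unpaired-tail guides.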